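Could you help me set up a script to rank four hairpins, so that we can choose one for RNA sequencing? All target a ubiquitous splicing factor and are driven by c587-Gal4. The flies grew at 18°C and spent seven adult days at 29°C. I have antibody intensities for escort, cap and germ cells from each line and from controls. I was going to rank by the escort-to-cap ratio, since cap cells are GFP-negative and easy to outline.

Use germ cells as your reference. Expect c587 RNAi to deplete cap cells along with escort and early follicle cells, even after 18°C rearing, probably because Gal4 too weak to show GFP still makes enough hairpin. A strong hairpin could lower both halves of your ratio and rank last.

Subtract background, divide escort intensity by germ cell intensity in each germarium, and divide that by the mean control ratio. Rank by this fraction remaining. Repeat the calculation for cap cells, and if they are depleted, treat them as a possible source of your sequencing changes.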